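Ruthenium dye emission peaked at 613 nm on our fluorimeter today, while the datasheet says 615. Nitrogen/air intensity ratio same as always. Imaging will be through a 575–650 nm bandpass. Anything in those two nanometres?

No, those two nanometres don't matter. Ruthenium emission bands are many tens of nanometres wide and fairly flat on top, so wavelength calibration, detector correction or a different solvent can easily move the apparent peak that much. Your 575–650 nm filter will collect essentially the same light, and the unchanged nitrogen/air ratio shows that the dye is responding to oxygen normally.

Go ahead and image, taking your air and nitrogen calibration on the microscope itself, since its background differs from the fluorimeter's.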